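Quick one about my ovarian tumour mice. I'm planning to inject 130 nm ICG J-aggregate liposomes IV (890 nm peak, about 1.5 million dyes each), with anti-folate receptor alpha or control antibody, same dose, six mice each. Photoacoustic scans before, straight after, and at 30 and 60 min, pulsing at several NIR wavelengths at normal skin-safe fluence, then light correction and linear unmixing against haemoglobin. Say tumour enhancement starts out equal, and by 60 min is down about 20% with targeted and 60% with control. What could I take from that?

The laser deserves a thought, because these particles are almost solid dye and can heat appreciably during a pulse, even at skin-safe fluence. Bleaching or disaggregation would weaken the 890 nm band and look like washout. However, tissue attenuates the light, there are only three post-injection scans, and both groups carry the same dye. To create your gap, damage would have to remove an extra half of the control signal. If anything, bound particles should suffer more, since they stay in the beam while circulating ones are replaced. That would shrink the targeting advantage.

The antibodies also do more than recognise antigen, since their Fc regions can promote uptake by liver and spleen. Your first scan mostly reports tumour blood volume, so equal starting signals don't establish equal clearance. But circulation alone would need to leave twice as much targeted probe in the blood at an hour, which is unlikely with matched isotype and coupling density. You can check this from a large vessel in the same images.

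I would take the result as good evidence that the targeted liposomes are retained better in the tumour, about 80% against 40% of the initial enhancement, most likely through folate receptor alpha binding. Similar blood curves would strengthen that, and a receptor-blocked group would confirm specificity. I wouldn't read the twofold difference as receptor density or proof of internalisation, since much of a 130 nm probe will still be in or near vessels at 60 minutes.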